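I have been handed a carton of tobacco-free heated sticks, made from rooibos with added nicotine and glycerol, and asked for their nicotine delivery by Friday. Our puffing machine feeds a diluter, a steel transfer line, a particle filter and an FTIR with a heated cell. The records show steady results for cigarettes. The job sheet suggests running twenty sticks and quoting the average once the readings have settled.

I need to think about what settling would mean. Heated-tobacco aerosol can leave condensate that soaks up nicotine and lets it go slowly, so each stick reads lower and later. These sticks also make a wet, glycerol-rich aerosol. I have no direct evidence for rooibos, but a plateau could simply reflect a dirty path. Neither the cigarette records nor the hot cell rules that out. My most trustworthy sticks should be the first ones after cleaning.

I will fit short, clean lines and a new filter, then dilute enough to keep the filter lightly loaded, watching the sample flow. I cannot dilute without limit, because the tail gets lost near the quantification limit of roughly 1 ppm.

Then I will run a twelve-stick pilot and plot yield and lag against stick number. Lag is the nicotine peak time minus the acetaldehyde peak time. Yield is Q × ∫(C − background) dt, using total diluted flow Q and diluted mass concentration C at one temperature and pressure. I must include the tail. An estimate from peak concentration would give me only an upper limit.

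I will keep stick one and its successors until just before either plot drifts, provisionally three or four sticks. My working cutoff is a lag increase of more than one measurement interval, or a yield drop of more than twice the standard deviation of replicate first sticks. That rule is untested, and it means I need several clean starts.

Those starts can be my short production runs, with cleaning between them. I will average within each run and report the mean, the spread between runs and the cutoff.

Finally, I will look for carryover with air-only puffs and confirm that cleaning restores signal and timing. I also want pads analysed by chromatography, because a new filter can still catch droplet nicotine. If timing and recovery hold throughout the pilot, I can use longer runs.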